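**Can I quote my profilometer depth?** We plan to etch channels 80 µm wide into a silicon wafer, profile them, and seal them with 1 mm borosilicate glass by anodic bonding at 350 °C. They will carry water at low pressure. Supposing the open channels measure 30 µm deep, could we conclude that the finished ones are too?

**Best answer:** You are measuring before the last fabrication step and drawing a conclusion about the product. That flatters a device whenever the remaining step demands strength that the measurement never tested.

Cast poly(vinyl acetate)/cellulose nanocrystal channels are a good example. They copy their mold well, yet keep only 25–50% of their depth after soaking and thermal bonding, unless first heat-pressed on the mold.

Such a loss needs a material that yields during sealing or use. Silicon and borosilicate are both rigid at 350 °C, and water softens neither. Anodic bonding adds no glue that could fill the channel, and a thick glass lid will not sag appreciably over so short a span. So yes, profile the wafer, bond it as usual, and use 30 µm in your flow calculations.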